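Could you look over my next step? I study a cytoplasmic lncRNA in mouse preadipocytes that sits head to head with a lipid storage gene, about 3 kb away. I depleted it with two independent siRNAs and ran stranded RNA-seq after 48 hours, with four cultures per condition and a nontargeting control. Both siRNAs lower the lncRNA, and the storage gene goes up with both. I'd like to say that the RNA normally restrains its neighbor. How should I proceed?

Your interpretation is a sensible one, and a standard differential expression analysis will serve.

A rising head-to-head neighbor would worry me in a genomic knockout, because excising DNA can take away the end of an unannotated antisense transcript and let it continue into that gene. Your siRNAs destroy RNA in the cytoplasm and leave the chromosome's termination signals intact, so that concern does not apply.

First, model the raw gene counts in DESeq2 or edgeR, including culture batch, and test each siRNA separately against the control. Look for effects of the same direction and broadly similar size.

Second, check whether genes with matches to either siRNA's seed are broadly reduced, since off-target repression is your main risk. Look at differentiation markers too, because cells that have begun to mature will raise many lipid genes together.

Third, express an siRNA-resistant copy of the lncRNA and see whether the storage gene returns toward baseline. If it does, go ahead and report that the RNA restrains this gene, directly or indirectly, in preadipocytes.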